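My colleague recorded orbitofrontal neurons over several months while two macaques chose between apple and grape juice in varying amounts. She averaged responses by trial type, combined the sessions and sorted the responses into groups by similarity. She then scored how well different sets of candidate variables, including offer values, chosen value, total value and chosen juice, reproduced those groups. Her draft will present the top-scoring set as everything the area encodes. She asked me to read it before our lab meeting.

The matching is useful, but the claim of completeness goes too far. Her score, adjusted mutual information (AMI), tends to peak at too few variables. Chosen value and total value are correlated, so their clusters could merge. Shifting juice preferences probably broaden the pooled clusters, and the chance correction can penalise even a real addition. A peak near two is plausible where regression would support about four, although the evidence is too thin for a correction factor.

She should settle the count separately. She can regress each response on each candidate and add variables while each explains at least another 5% of responses.

She should then pool only sessions with identical trial types and similar relative values, and confirm that clustering exceeds that in category-free simulations. Within each pool, she should compare spherical k-means partitions with nearest-signed-variable partitions, averaging AMI by pool size. The paper should list the best subset at every size and call the peak conservative. Simulating known variables with her own correlations, noise and drift would show how many she can recover.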